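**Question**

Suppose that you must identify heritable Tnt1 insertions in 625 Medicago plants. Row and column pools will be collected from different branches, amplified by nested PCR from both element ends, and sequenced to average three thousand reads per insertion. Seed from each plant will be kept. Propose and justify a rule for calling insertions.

**Model answer**

Too little sequencing is the first concern, but this depth is ample for a typical junction.

The difficulty is that diverse templates are copied together, so inefficient ones dwindle before sequencing begins. Similarly, a plant's predominant transcript can be consistently outnumbered among clones when a primer favours another form.

Weak junctions could suffer that fate here, making true insertions look incomplete or somatic.

With maize Mutator, recovery varies enormously between junctions, including those of one insertion, probably because their sequences differ, but is reproducible across pools. I would therefore call sites from either end when normalized counts exceed background in one row and one column, relying on the independent branches and requiring neither both junctions nor typical abundance. Since Tnt1 may differ, I would measure its end bias, check that row and column counts correlate, and test weak calls in progeny.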